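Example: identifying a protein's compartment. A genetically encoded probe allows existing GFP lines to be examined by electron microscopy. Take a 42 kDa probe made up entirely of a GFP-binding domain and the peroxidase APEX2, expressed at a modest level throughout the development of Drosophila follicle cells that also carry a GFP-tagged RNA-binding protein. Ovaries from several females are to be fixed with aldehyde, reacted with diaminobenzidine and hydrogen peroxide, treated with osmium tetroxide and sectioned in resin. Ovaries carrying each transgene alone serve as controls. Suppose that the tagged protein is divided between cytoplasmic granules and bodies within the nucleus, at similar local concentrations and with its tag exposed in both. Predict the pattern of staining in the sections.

The probe has no nuclear localization sequence, which raises the question of whether it can reach the nuclear bodies. To leave them unstained, it would have to be almost completely excluded from the nucleus. Nuclear pores, however, have no sharp size cutoff, and a 42 kDa protein can diffuse through them on a timescale of roughly minutes to hours. Here it is expressed throughout follicle cell development, which takes days. It can also bind the tagged protein in the cytoplasm and be imported with it. Once inside, it is retained by the exposed GFP, so access should not be limiting.

The sections should therefore show dark deposits over both the cytoplasmic granules and the nuclear bodies. At each site, bound APEX2 oxidizes diaminobenzidine to an insoluble polymer, which takes up osmium and becomes electron dense. With similar local concentrations and equally accessible tags, the two kinds of structure should stain with broadly comparable intensity. Modest expression keeps the unbound pool small, leaving the surrounding cytoplasm and nucleoplasm relatively pale.

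Ovaries with the probe alone should show at most faint, diffuse staining in both compartments, and those with the GFP-tagged protein alone should show only normal tissue contrast. Against these controls, the protein will be correctly identified in both cytoplasmic granules and nuclear bodies.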